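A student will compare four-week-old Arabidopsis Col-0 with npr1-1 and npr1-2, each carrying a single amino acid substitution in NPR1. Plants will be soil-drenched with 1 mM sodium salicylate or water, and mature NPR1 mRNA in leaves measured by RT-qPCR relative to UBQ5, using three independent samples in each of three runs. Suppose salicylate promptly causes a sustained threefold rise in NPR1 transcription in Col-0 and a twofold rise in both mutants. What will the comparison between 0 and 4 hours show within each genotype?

Let's write the mRNA level as a balance between synthesis and decay. At steady state, it equals the transcription rate divided by the decay constant. Could unstable mutant transcripts hide induction? We are dealing with missense alleles, so there is no premature stop to trigger nonsense-mediated decay. Even if they did decay faster, that would lower the starting and induced levels alike, and the mRNA would reach its new level sooner. To erase a twofold rise, salicylate itself would have to roughly double the decay rate, and nothing here suggests that.

Next we ask whether four hours is long enough. Taking a rough half-life of two hours, we get three quarters of the way to the new plateau, giving 2.5-fold in Col-0 and 1.75-fold in the mutants. With a four-hour half-life, we still get 2-fold and 1.5-fold. It would take a half-life of around twelve hours to shrink the mutant response to 1.2-fold, which is unlikely for a regulatory transcript.

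So we expect NPR1 mRNA relative to UBQ5 to rise in all three genotypes by four hours, roughly two- to threefold in Col-0 and 1.5- to twofold in both npr1-1 and npr1-2, with little change in the water controls.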